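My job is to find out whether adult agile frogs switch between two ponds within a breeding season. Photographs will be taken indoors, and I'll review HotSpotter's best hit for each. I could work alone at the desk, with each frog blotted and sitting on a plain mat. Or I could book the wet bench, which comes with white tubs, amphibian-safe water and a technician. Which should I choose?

Either way, I need a pattern on a contoured, movable body to look the same twice. Contours produce shadows that software can confuse with markings, and moving parts cover different areas on different occasions.

At the desk, skin bumps and muscles would supply the shadows, and tucked legs would hide their bands. A frog that changed ponds but went unrecognised would be logged as two residents, so I'd count too few moves.

I'll book the bench, because submersion largely removes shine and relief shadows, and a second person can standardise the legs. After rinsing each frog, the technician will hold its ankles and dip it briefly, back upwards, under shallow, clean water. With the legs eased backwards, untwisted and not quite straight, I'll photograph the whole animal squarely through still water, shaded and with the flash off.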